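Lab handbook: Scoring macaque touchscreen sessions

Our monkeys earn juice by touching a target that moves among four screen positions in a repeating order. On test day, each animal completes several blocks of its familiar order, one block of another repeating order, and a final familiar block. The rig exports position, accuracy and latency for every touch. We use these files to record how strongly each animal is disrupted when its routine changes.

1. Define an early window before opening the files, normally two cycles, so noise cannot guide your choice. Where two positions predict the next, skip each block's first two touches, which are unpredictable.
2. Plot median correct latency per cycle for the last three blocks. Adjustment can begin within two or three cycles, and block averages hide it.
3. Calculate initial cost as the early new-order median minus the median of the final training cycles. This is our main score because it captures disruption before much adaptation. If breaks affect speed, use the last training block's early window as baseline.
4. Calculate adaptation as early minus late new-order latency, using equal windows. Subtract the equivalent training difference to allow for drift, such as fading thirst.
5. Score recovery separately, because readjustment can inflate a baseline and further shrink the cost. Drop the final block's first three cycles if using it to correct drift.
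6. Record the whole-block cost too, and favour it for precision when the new-order curve is flat. Our windows rest on sparse human gaze evidence, so check them against the monkeys' curves.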